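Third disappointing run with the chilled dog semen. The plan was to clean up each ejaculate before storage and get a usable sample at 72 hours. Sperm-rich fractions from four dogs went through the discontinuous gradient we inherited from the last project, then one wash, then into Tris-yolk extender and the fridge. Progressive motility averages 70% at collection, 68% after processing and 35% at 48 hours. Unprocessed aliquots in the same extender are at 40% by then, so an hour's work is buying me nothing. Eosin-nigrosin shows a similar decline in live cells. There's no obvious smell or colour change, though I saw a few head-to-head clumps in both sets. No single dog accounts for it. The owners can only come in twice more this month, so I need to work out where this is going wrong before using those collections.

The likeliest problem is cooling or the extender, since both sets decline similarly. A few clumps are common.

Check temperature first by logging a dummy tube overnight. Add extender at the sample's temperature, cool in a beaker of room-temperature water over about two hours, and hold at 4 to 5°C, away from the fridge's back wall.

Next, remake the extender with 20% fresh yolk, glucose or fructose and antibiotics, checking for about pH 6.8 and 300 to 350 mOsm/kg.

Next collection, skip the gradient. Spin at 700 × g for 5 minutes and resuspend at 100 to 200 million per ml. Compare yours against a commercial canine extender, each with current and jacketed cooling. Assess daily after warming to 37°C, then confirm the winner on the final collection.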